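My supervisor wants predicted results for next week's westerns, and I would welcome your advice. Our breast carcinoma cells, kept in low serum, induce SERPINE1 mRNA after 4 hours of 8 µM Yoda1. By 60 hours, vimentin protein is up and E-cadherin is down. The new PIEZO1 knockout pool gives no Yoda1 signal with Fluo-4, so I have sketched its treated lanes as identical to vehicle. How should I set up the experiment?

Most people would predict unchanged lanes from a silent calcium assay, but that treats minutes of channel activity as evidence about days of drug exposure. Late effects often do vanish, even at four days. However, transcripts can be clearly dampened while vimentin and E-cadherin changes are only partly reversed. Evidence for that pattern is thin and labs disagree, so sketch both outcomes and test them.

Most importantly, score all three markers separately. Run knockout and scrambled-guide cells with time-matched vehicle, across several doses, in three or more independent experiments. Calculate the fraction retained as log(knockout fold change) divided by log(control fold change), each relative to its own vehicle. Zero is complete dependence and one is none. Add confidence intervals and an experiment-matched genotype-by-treatment test, and rest your claims on strong control responses with little retained.

Keep the pool genotyped and at low passage, retest calcium at your maximum dose each passage, and compare baselines. Include ATP and EGF controls, then confirm with siRNA and, for SERPINE1, a calcium chelator.

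Should the bands still change, try validated null clones before blaming either the edit or another target.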